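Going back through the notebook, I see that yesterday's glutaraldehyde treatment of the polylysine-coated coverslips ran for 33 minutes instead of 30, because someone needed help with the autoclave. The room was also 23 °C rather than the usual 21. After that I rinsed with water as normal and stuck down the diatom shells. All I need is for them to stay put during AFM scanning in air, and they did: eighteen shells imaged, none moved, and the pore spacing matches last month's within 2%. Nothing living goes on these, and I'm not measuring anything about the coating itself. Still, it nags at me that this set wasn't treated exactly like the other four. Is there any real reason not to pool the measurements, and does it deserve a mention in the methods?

Pool them. Three extra minutes and two degrees are well within the tolerance of this step, and the coating only has to hold the shells down. It will not alter the pore spacing of silica, and eighteen stationary shells with spacing within 2% of last month's show that it did its job.

It needs no special mention in the methods. "Approximately 30 minutes at room temperature" accurately covers all five sets, and the exact figures can stay in your notebook.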